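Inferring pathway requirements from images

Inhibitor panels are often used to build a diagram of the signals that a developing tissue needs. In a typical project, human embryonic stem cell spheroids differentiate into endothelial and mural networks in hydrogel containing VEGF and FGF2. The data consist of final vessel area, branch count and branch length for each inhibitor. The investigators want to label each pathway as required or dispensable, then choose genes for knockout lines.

Every well received VEGF and FGF2, so every label would be conditional on those supplements. These cultures can produce about as much network without them, but begin assembling it inside the spheroids and show less early sprouting. Their vulnerabilities change as well. Notch inhibition can prevent vessels with supplements yet leave a normal area of thinner, shorter vessels without them. BMP inhibition can leave less area in basal medium. Either condition alone could misdirect months of gene editing.

Before drawing the diagram, confirm that the line forms networks in both media. Repeat the panel on days 2–12 with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, on shared plates with separate vehicle controls. For each measurement, fit compound, medium and their interaction, treating independent differentiations as blocks. Record sheets, rounded cells and missing endothelium as distinct outcomes.

Retain pathways implicated in either medium, and mark them as conditional where the interaction supports it. Label the conditions by medium, since equating them with angiogenesis and vasculogenesis rests largely on appearance.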